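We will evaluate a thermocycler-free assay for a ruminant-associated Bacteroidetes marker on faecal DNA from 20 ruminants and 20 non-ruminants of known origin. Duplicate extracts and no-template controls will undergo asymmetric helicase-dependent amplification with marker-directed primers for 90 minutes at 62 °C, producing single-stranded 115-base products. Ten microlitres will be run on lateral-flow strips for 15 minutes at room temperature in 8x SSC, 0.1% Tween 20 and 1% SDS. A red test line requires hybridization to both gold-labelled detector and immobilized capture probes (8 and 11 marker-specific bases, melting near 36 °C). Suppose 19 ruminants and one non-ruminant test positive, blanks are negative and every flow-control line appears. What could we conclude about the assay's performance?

Let's follow the molecules onto the strip. If amplification yields roughly 10 to 100 nM single-stranded product, ten microlitres carries 0.1 to 1 pmol, whereas a visible gold line needs something like a few to tens of femtomoles. Unamplified faecal DNA supplies orders of magnitude fewer copies of any matching sequence. So a line effectively requires amplification first.

Now we can ask whether the hybridization is too forgiving. We have about 1.2 M sodium chloride and a temperature roughly 14 degrees below the stated melting point, which would be permissive for long probes. With only 8 or 11 bases, though, one internal mismatch typically costs roughly 10 degrees or more, and several would prevent a stable duplex. A false product would have to be amplified by the marker primers at 62 °C and then bind both probes. A very close relative might manage that, but primer dimers and distant sequences should not. Nineteen negative non-ruminants, all rich in other gut bacteria, also show that such cross-reaction is uncommon in this panel.

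Could anything saturate? Ninety minutes may take the reaction to its plateau, so we should not read line intensity as marker abundance. A large excess of product could also occupy the detector and capture probes separately and weaken the line. However, 19 of 20 ruminants give a signal, so that could account for one miss at most, and low marker abundance would explain it more simply.

We can conclude that the assay discriminates well on these faecal extracts, with 95% sensitivity and 95% specificity, each having an exact 95% confidence interval of about 75 to 99.9%. The blanks argue against reagent contamination, and the control lines confirm that the strips ran. The two discordant animals count as one false negative and one false positive, while the detection limit and performance in water remain separate questions.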